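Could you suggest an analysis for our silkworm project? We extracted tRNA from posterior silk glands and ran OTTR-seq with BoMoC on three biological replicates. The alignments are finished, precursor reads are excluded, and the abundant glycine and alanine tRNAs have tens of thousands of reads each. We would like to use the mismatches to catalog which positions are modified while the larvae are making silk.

Build the catalog around two rate thresholds, initially **10% for G and C and 5% for A and U**. A flat 5% sounds cautious, but in archaeal tRNA this enzyme's G/C background frequently runs higher. Such errors recur across replicates, and coverage like yours makes noisy sites significant even against their own base's background.

1. Compute each site's rate as mismatches k over depth n.
2. Let t be the upper quartile of rates for that reference base. Obtain p = BetaCDF(t; k + 1, n − k + 1), and correct with Benjamini–Hochberg.
3. Among sites with adjusted p < 0.05, label those exceeding their threshold high-confidence and the rest moderate-confidence.
4. Drop recurring spillover around strong modifications and short repeats, guided by well-mapped tRNAs.
5. Recalibrate, since these empirical archaeal thresholds may not transfer to insects. Compare known modified positions with the others on a log-rate plot for each base, and move a threshold up wherever much background exceeds it.

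Uncalled positions may still carry nearly silent modifications such as pseudouridine.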